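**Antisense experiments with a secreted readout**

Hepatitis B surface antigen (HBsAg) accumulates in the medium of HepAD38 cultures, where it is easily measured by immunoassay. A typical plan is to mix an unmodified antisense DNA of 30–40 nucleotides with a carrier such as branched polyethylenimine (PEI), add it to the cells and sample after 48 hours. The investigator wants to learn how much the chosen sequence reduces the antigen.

The choice of carrier matters most. Branched PEI and non-targeting DNA of this length together lower HBsAg in HepAD38 medium by around half. Either component separately is inactive, as is PEI with a plasmid, so these customary baselines make an inert sequence appear effective.

Where PEI cannot be replaced, begin by trying a non-targeting complex as the baseline, alike in length, strandedness, chemistry, dose and carrier ratio, and gauge its effect against PEI alone. Otherwise, avoid the suppression by delivering the strand with X-tremeGENE 9 or One-step DNA Transfecter, and measure knockdown against a non-targeting control.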